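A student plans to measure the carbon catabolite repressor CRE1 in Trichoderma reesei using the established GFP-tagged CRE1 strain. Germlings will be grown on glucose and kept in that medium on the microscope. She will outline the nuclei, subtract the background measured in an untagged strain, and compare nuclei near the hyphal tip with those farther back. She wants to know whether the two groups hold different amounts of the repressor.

**1. The fusion is CRE1, and the cells never leave glucose. Why does that matter?**

In this fungus on glucose, GFP-tagged CRE1 stays mostly full length. The fluorescence she measures therefore comes mainly from tag that is still joined to the repressor.

**2. When would nuclear brightness be a doubtful measure of a transcription factor?**

It is doubtful when much of the GFP may have parted from the factor. In sophorose-induced germlings of the same species, intact GFP–XYR1 dwindles in non-denaturing extracts as GFP-sized pieces accumulate, although the nuclei are reported to glow strongly. That fusion, or an untested one, calls for an anti-GFP blot taken at the imaging times, with denaturing lysis to show whether any pieces arose during extraction.

**3. Does her experiment need that extra work?**

No. She is using the very fusion, organism and carbon source for which the protein is known to remain largely intact. She should image with fixed, non-saturating settings and compare background-corrected intensities as a measure of CRE1 in the two groups of nuclei.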